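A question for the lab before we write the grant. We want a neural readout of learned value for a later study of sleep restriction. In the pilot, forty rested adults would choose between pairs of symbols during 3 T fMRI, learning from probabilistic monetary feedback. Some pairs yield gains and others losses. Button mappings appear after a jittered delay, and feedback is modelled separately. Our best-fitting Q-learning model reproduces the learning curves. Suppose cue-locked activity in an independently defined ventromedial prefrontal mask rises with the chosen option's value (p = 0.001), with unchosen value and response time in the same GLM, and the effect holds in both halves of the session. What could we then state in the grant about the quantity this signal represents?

The mask is independent, the effect is strong, and it appears in both halves of the session. The natural sentence for the grant is that ventromedial prefrontal cortex represents the learned value of the chosen option.

Several objections seem weak. Delayed button mappings make motor preparation unlikely, and separately modelled feedback limits contamination by outcomes. Slow drift is a poor explanation when values move in different directions for gain and loss pairs. Response time covers simple time on task.

If that sentence nevertheless proved false, the likeliest reason would be that the region tracks confidence in the choice. As people learn, the chosen option pulls away from its rival and they become surer. A signal following only that difference would produce a positive coefficient for chosen value, with a negative one for unchosen value. Including unchosen value in the GLM therefore doesn't exclude it. Response time is only a noisy proxy for confidence, and the confound would replicate in both halves. Reproducing the learning curves doesn't help either, since choices mainly constrain differences between values.

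Could the loss pairs rescue us? Potentially, because someone can be sure about a choice that still has negative expected value. But we have only a pooled slope, which doesn't show that dissociation, and people may also feel surer when pursuing gains. So this alternative remains plausible. It matters because sleep restriction could lower confidence while leaving learned values intact, and we would misread that as blunted valuation.

I would write that cue-locked ventromedial prefrontal activity covaries with model-estimated chosen value after adjustment for unchosen value and response time, making it a candidate readout whose specificity for value over confidence remains to be established. I would make one addition to the pilot, collecting confidence ratings before feedback, so we can test whether the value effect persists across gain and loss trials at matched confidence. I am confident that this wording would be justified, but unsure which quantity the signal will turn out to follow.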